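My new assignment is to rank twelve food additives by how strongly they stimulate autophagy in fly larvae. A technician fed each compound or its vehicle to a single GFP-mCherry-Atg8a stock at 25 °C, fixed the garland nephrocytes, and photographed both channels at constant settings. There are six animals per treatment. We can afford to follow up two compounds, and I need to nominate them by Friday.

A quick ranking by bright spots could nominate two autophagy inhibitors. Garland cells accumulate this reporter when autophagy stalls and fade when it speeds up, probably through rapid digestion. They offer neither big autophagosomes to count nor red fluorescence I can trust, so I should be looking for loss of green.

I will take the background-corrected mean GFP of whole cells in their central plane, then average within each larva under one cell-selection rule. Each animal's score is that average divided by the mean for vehicle-fed animals. With larvae as replicates, the compounds furthest below one become my provisional inducers.

Support for this index is slim, comes from genetic manipulations, and is inconsistent across laboratories. I will request matched neutral, Tor RNAi and Atg5 RNAi larvae to check that induction lowers our signal and blockade raises it, all within the detector's range.

An additive that slows translation or changes cell size could also look like a hit. Both nominees will therefore need a plain GFP control, a test for restored signal under Atg5 knockdown, and electron microscopy.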